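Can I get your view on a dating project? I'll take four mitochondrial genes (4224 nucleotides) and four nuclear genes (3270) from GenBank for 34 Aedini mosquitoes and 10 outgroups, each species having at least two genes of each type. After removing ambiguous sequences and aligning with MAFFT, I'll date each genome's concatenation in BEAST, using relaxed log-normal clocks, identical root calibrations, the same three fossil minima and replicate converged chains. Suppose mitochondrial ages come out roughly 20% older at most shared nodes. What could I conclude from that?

Relaxed-clock dating works best on sequences whose repeated substitutions can be modelled well, with enough overlapping data to estimate each branch. Do mine qualify?

I first wonder about missing genes and uneven sampling. BEAST treats gaps as unknown, and every species has at least two genes of each type, so patchiness should mainly widen intervals or disturb a few nodes. A 20% shift across most nodes would need extensive gaps tied systematically to gene rate. With the same species and thousands of sites in both datasets, that seems unlikely.

Saturation is more credible. Mosquito mitochondrial DNA is AT-rich and evolves quickly, especially at third codon positions. If the model undercounts deep substitutions while the root is constrained, younger branches take up too much of the tree's depth and their nodes look older. That could plausibly produce 20%, though it would explain the disagreement rather than erase it.

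I would conclude that these mitochondrial and nuclear genes give systematically different dates under matched calibrations, so marker choice matters for Aedini. I couldn't conclude that the mitochondrial lineages really split earlier, or that the nuclear dates are correct. I would report both with their credible intervals and rerun without mitochondrial third positions, expecting the difference to narrow if saturation is responsible.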